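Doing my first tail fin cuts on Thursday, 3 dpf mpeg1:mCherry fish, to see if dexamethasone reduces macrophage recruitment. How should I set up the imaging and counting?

I'd count at 6 hours post amputation, with 15 to 20 larvae per group. Use larvae also carrying mpx:GFP if possible, since mpeg1:mCherry (gl23) can label some neutrophils.

1. Pretreat for 2 hours with 100 µM dexamethasone or matched DMSO (0.1%), continuing after cutting.
2. Anaesthetise in 160 mg/L tricaine and cut just beyond the notochord with a fresh blade. Recover at 28.5°C, staggering batches to match imaging times.
3. Mount laterally in 1% low-melting agarose. Take brightfield, mCherry and GFP stacks at 10x or 20x, with 3 µm steps and fixed settings.
4. Count blind within 200 µm of the cut, scoring cells filled with both colours as neutrophils. Repeat across three clutches.

Glucocorticoids often reduce neutrophil recruitment here while sparing macrophages, so use mpx:GFP or Sudan Black staining to confirm the drug worked. Losing red neutrophils can mimic a macrophage effect, so if Thursday's fish are mCherry only, confirm any drop in double transgenics.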